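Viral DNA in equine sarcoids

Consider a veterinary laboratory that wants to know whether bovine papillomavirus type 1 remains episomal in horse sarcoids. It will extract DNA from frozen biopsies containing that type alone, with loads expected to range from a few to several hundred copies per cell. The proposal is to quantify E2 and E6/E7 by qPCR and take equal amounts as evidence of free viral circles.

Equal amounts show only that no E2 disruption was detected. A circle that opens in E1 or L2 as it integrates keeps both targets. In human cervical infections, the two-target test misses about a quarter of integrations, chiefly through breaks outside E2.

The remedy is coverage. Design type-specific probe assays of 1–2 kb that together span E1, E2, E4/E5, L2 and L1. Quantify each from its own standard curve, divide by E6/E7, and treat a fall in any one as a candidate integration. In cervical brushings, a cutoff of 0.9 leaves fewer than a tenth undetected and costs almost no specificity.

Those figures may not carry over to a bovine virus in horse skin. The laboratory must test intact viral plasmid in horse DNA and check both positive and negative biopsies by junction sequencing.

Load also matters, because one integrant among 200 circles lowers a ratio by only 0.005. The laboratory should therefore reserve "presumed episomal" for low-load biopsies that pass the validated panel, and send the heavily infected ones for sequencing.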